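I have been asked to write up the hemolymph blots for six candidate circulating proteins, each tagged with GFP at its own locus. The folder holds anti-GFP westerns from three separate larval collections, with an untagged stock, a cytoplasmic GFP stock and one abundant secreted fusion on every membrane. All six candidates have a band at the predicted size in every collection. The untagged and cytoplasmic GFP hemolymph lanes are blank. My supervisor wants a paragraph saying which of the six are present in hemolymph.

Do I need more controls before writing? One bright positive control is inadequate when I have to interpret missing bands. A real circulating protein can lose its tag, fold badly as a fusion or sit below background, even when its transcript is plentiful. If I were judging a list with many empty lanes, I would blot a panel of similarly tagged, known circulating proteins and compare detection rates.

But every candidate here gave a band every time. There are no misses to explain, and no estimate of sensitivity could change these six calls. Ordering more stocks would only delay the paragraph.

What matters is whether the bands are real, and the ordinary controls address that. The sizes fit the fusions, the untagged lanes argue against antibody background, and the cytoplasmic GFP lanes show no detectable leakage during bleeding.

I will report that the blots support circulation of all six tagged proteins, show them beside the controls, and state that each appeared in three independent collections. I can assemble the figure today.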